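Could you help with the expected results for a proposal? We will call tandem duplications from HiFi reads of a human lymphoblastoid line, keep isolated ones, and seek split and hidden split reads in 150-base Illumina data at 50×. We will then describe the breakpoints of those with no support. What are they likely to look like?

You will be selecting breakpoints because one technique returned nothing for them. Whenever a varied pool is copied and read, some members can come through badly, so an empty result collects the hard-to-recover along with the truly absent. Plant geneticists meet this when a primer pair favours one of a gene's two transcripts, and the more abundant one barely appears among their clones.

Your unsupported set can likewise mix junctions resembling the reference with novel ones that Illumina seldom reads correctly. Predicting only the former would give repeat identity far too much credit. The proportions can't be reasoned out, but for human data like yours, expect about three quarters to be readily distinguishable and only about a sixth poorly so. The distinguishable ones average just one or two error-free junction reads, which probably means poor sequencing. The evidence covers few genomes.

Propose two measurements before assigning causes. On a clean HiFi consensus of each allele, with 2 kb flanks, determine what fraction of 150-base breakpoint windows match the reference better after you introduce the duplication. Treat under 0.3 as low and 0.5 upward as high. Then count perfect Illumina reads through that breakpoint, treating fewer than five as scarce, with supported duplications as your baseline. Report the fraction in each combination.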